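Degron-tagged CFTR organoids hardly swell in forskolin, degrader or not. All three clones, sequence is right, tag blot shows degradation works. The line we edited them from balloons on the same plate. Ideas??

My bet is that the tag itself is compromising CFTR, since all three clones fail without degrader. Your blot shows that the fusion can be destroyed, but not that there was enough working channel to begin with.

Blot untreated clones beside the parent with a CFTR antibody, warming samples to 37°C rather than boiling. Mostly immature band B (about 150 kDa) with little mature band C (about 180 kDa), allowing for the tag's mass, means poor folding or trafficking. Try 3 µM VX-445 plus 3 µM VX-661 for 24 hours, though the lasting fix is moving the tag.

If both bands are weak, suspect basal degradation or reduced expression, which qPCR will separate. Leakiness is common with the original auxin system and much lower with AID2. If transcript is low, remove any leftover selection cassette.

If band C looks normal, stain for apical localisation and try 3 µM VX-770 with 5 µM forskolin, as rescue would suggest impaired gating. A C-terminal tag can also mask the PDZ-binding motif that helps retain CFTR apically.

For a rebuild, I'd try the other terminus with a flexible linker, testing swelling before expanding clones. Meanwhile, CFTRinh-172 on the parent gives you acute loss of function.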